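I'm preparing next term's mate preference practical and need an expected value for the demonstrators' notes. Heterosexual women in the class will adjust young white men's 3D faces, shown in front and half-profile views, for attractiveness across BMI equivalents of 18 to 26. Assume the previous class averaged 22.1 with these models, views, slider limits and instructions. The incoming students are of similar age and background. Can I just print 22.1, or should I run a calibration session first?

You can print it. Calibration becomes necessary when a number obtained with one kind of image is used to predict settings for another. In particular, women put young white men's faces about 1.4 BMI units heavier in two-view 3D than in matched frontal photographs. Had your figure come from photographs, I would have asked you to run one group through both versions and average their individual differences.

Your figure already comes from the display the class will use. The models, viewing angles, limits and question all match, and a new intake of similar students gives little reason to expect much movement. Adding 1.4 would simply put an error into the notes.

Load the existing task, keep the instructions word for word, and have the class average each woman's settings before calculating the group mean and its confidence interval. Remind the demonstrators that individuals will scatter, and that a small class can miss the expected figure through ordinary sampling variation. Skip the extra session and give the expected mean setting as "about 22.1."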